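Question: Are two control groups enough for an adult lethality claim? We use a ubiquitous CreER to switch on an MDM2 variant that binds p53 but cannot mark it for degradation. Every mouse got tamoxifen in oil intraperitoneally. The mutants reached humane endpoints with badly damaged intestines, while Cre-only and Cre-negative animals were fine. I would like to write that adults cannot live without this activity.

Best answer: That sentence could declare a survivable mutation lethal. With p53 primed, intraperitoneal tamoxifen in oil can severely injure the intestine. Neither control group has primed p53, so neither can reveal the interaction. Get approval to induce a few mutants and controls subcutaneously at unchanged doses, then follow daily weights and gut histology. Verify comparable recombination by allele-specific PCR, along with p53 accumulation, so that weak induction cannot explain survival. Evidence for this is limited to one allele, so let your own pilot decide what you claim.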